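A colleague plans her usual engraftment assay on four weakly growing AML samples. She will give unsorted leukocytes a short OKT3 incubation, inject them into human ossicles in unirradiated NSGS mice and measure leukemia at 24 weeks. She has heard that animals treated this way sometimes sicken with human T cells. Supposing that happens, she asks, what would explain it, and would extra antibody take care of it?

The effect she describes is real, but its cause has not been established. In unirradiated NSGS mice, around half of poorly engrafting samples give rise to expanding T cells after ossicle injection, even though the same OKT3 treatment contains them intravenously. Graft-versus-host disease may arrive before any leukemia does. It also happens in ordinary mouse bone, so the human implant is not required.

The antibody dose or incubation might be inadequate for local delivery. A feeble leukemia might fail to suppress the surviving T cells, though the mouse strain could count for more. Extra antibody is no assured remedy: 5.83 µg per million cells can work in bone, but remains unproven in ossicles.

She can avoid the problem without explaining it, chiefly by changing the route.

1. She should wait 6–8 weeks after implanting scaffolds, so that a marrow niche forms.
2. She should keep OKT3 at 1 µg per million leukocytes, incubate for 15–30 minutes and omit washing.
3. Each mouse should receive 0.4–1.0 million cells intravenously. About half of poor samples engraft this way.
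4. Alongside body weight, she should track two blood results. T-cell expansion means at least 1% human CD45+CD3+ cells, and engraftment means at least 1% human CD45+ cells expressing CD33, CD34 or CD14.
5. At week 24, or a humane endpoint, she should examine ossicles apart from mouse marrow, even if the blood is negative.

Other groups' results are mixed, with some favoring ossicle injection for speed. To see how her own mice behave, she should share one treated preparation of her most T-cell-rich sample between routes, with 3–5 animals each, reading CD3 every 2–4 weeks and ossicle engraftment at the end.

My recommendation is to approve the assay with all four main cohorts moved to intravenous injection.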